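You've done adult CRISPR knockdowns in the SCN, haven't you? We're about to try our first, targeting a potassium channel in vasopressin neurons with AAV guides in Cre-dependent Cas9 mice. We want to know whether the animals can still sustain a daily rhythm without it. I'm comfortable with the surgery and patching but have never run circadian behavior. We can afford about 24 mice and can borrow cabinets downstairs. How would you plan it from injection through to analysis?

I'm an AI, so I haven't done them myself, but I would compare three groups of eight Avp-Cre;Cas9 littermates: two independent channel guides and a control guide, balanced for sex. Agreement between guides is your best protection against off-target effects. If the guides are unvalidated, spend six mice first on checking targeting and loss of current, then run six per group, which will detect only large effects.

Inject bilaterally at 8 to 12 weeks, typically 100 to 200 nL per side, with a fluorescent marker in the vector. Start near 0.4 mm posterior to bregma, 0.2 mm lateral and 5.7 mm below the skull, and refine with dye. Allow four weeks for editing and channel turnover. Watch water intake, since spread to supraoptic or paraventricular vasopressin neurons can disturb fluid balance.

Meanwhile, run the borrowed cabinets empty for a week with light and temperature loggers, and check for leaks with dark-adapted eyes. House mice singly with wheels, mixing groups across shelves, and add motion sensors if at all possible. Mice with a disabled clock in vasopressin neurons can lose wheel rhythms yet stay weakly rhythmic in ordinary cages. That may not hold in every lab or for your channel, so compare both readouts. Record two weeks in a 12:12 cycle, then four weeks in darkness, because a weakened rhythm can take weeks to fail. Check animals daily at irregular times under infrared, and keep nests clear of wheels.

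Make wheel periodogram amplitude over the last 14 days your primary outcome, with period, activity duration and total counts as secondary measures. Also score the first and final weeks separately, since early cycles can hide a late loss. ClockLab or the free ActogramJ will do the rhythm analysis. Score blind, and call a mouse arrhythmic only if it is active but lacks a circadian peak. If wheel rhythms vanish, check motion, ideally also without wheels, before concluding that no rhythm remains. A changed period or longer active phase is quite plausible instead of complete loss.

Finally, map transduction in every animal, using exclusion criteria set beforehand, and patch a subset at matched times after re-entrainment. Fluorescence does not prove editing, so a preserved rhythm is interpretable only with good bilateral coverage and demonstrated loss of current.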